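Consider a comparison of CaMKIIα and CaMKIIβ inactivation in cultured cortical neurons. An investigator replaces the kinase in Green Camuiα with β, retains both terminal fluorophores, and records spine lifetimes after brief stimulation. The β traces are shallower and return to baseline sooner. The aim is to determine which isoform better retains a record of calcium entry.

Most people would normalize the traces and compare decay constants. However, persistence depends on phosphorylation between adjacent subunits, and rescaling cannot correct for missing neighbours. Tags compatible with α assembly appear to disturb β in lysate, though the neuronal consequences remain inferred.

Before interpreting height or duration, compare each sensor with a singly tagged counterpart by fluorescence-detection size-exclusion chromatography. Excess late-eluting, uncleaved protein indicates incomplete assembly. Move the tags or supply untagged subunits, confirm restored size, and record again. Until then, report a difference between sensors, with assembly as a possible cause.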